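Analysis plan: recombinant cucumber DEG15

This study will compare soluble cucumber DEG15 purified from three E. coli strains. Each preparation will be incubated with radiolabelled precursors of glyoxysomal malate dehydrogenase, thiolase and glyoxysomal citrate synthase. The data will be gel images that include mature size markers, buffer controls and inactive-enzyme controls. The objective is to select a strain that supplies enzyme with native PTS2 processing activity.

A preparation will qualify only if both thiolase and citrate synthase yield discrete mature-sized products absent from the negative controls. Malate dehydrogenase cleavage will be scored solely as proteolysis, because unrelated proteases and nonspecifically acting DEG15 also produce its mature form in vitro.

All three preparations may fail, even when supplemented with calcium and calmodulin. The criterion will then stand, no strain will be selected, and functional work will move to deg15 knockout complementation. Because the assay is not yet validated, plant-derived dimer will serve as the positive control where obtainable.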